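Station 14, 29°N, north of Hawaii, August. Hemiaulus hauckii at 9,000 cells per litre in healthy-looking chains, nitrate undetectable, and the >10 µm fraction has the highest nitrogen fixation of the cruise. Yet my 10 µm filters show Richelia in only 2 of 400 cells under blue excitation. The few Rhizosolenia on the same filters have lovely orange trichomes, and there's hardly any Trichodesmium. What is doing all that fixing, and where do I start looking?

My best bet is that Richelia in the Hemiaulus is doing the fixing, and you aren't seeing it. In summer H. hauckii blooms in these waters it can fluoresce only red, like the chloroplasts around it, and optical interference from the filter then hides it even when nearly every host carries it. In Rhizosolenia it still shows orange, so those are a poor control for detection.

Start with a gentle net tow and mount living chains in seawater on glass. Count about 50 cells from many chains, then press the coverslip to crush them slightly and tease the contents apart. At 400x, with optics that pass red emission, look for short trichomes with a terminal heterocyst, whether red or orange. Call a cell empty only once its contents are dispersed. Multiply your 9,000 hosts per litre by the fraction occupied and the mean heterocysts per occupied host, often about two, to get heterocysts per litre.

Green excitation, around 530 to 560 nm, favours phycoerythrin and is worth trying on your filters, but may not reveal red symbionts. Pigment can also fade or leak, so a blank settles nothing. For stored material, run nifH qPCR on the >10 µm fraction for het-2, the Hemiaulus symbiont, with het-1 for comparison. Abundant het-2 would point to a detection problem, though copies will exceed trichome numbers.

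If crushed cells are empty and het-2 is scarce too, look for Crocosphaera in aggregates, which appear as clumps of orange cells a few micrometres across. Next consider UCYN-A in larger or trapped hosts, which lacks phycoerythrin and needs qPCR or FISH. A few Trichodesmium colonies could also have entered an incubation bottle while missing your count, so check for erratic replicates. Sequencing nifH transcripts is the fallback if nothing fits.

Meanwhile, divide your >10 µm rate by 9,000 cells per litre. Each nmol N per litre per day requires about 110 fmol per host per day, which is plausible if most carry symbionts. With only 45 occupied hosts per litre, it requires 22 pmol each, which is not. Keep the remaining filters frozen and dark, and save one for nanoSIMS if it came from a 15N incubation, since presence alone doesn't prove fixation.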